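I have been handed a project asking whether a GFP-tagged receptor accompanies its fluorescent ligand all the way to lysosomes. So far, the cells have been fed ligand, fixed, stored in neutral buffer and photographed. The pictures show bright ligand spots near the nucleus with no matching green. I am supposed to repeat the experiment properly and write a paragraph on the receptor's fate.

GFP can be present in a lysosome without being visible. Less than a tenth of EGFP fluoresces at pH 4.5–5, whereas a dye such as Alexa 647 is unaffected. My instinct is that fixed cells sitting in neutral buffer must be past this problem, but the tag can stay dark until they are permeabilized. That is the step I must not skip.

First, I will mark lysosomes with a one-hour pulse of dextran and a six-hour chase, using the fixable kind so that it survives detergent. I will run the ligand uptake alongside no-ligand and untransfected controls, then fix parallel dishes for 15 minutes in 4% paraformaldehyde.

One set stays unpermeabilized. The other gets 20 minutes at room temperature in 0.25 mg/mL saponin in neutral PBS, followed by LAMP-1 staining. I will image both in neutral buffer, locking the acquisition and display settings, and compare background-subtracted GFP in dextran-positive compartments. I must use dextran for both sets, because LAMP-1 includes late endosomes, where better GFP survival could mimic recovery.

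If green appears with saponin, the tag arrived and was hidden, and my no-ligand dishes will tell me whether ligand drove it there. If it does not, digestion is still possible, so I will try anti-receptor staining and lysosomal protease inhibitors before claiming separation.

I will also follow total receptor for 24 hours by immunoblot or flow cytometry, with a probe that does not compete with ligand. A decline would support degradation, though a steady level would not exclude delivery.

The basis for unmasking is narrow and qualitative, and trapped acidity has not been established as its cause, so my paired dishes have to decide the matter here. My paragraph will state whether cells were permeabilized and describe any missing GFP as "not detected". For live imaging, I would switch to mCherry.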